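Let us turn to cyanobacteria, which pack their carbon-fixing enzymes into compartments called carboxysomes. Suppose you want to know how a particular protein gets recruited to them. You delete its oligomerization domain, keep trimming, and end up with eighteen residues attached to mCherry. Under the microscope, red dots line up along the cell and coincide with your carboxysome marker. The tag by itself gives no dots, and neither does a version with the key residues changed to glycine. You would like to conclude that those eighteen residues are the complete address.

But ask what else you attached. mCherry seems to stick weakly to itself in bacteria, and two feeble binders held together can stay where one would fall off. Your tag may have replaced the domain you deleted. Both controls lack the working sequence, so both would be diffuse anyway.

The direct evidence for this is thin and comes from another bacterium, so you test it by changing how readily the tag pairs. Put your peptide on superfolder GFP with lysine at position 206, which keeps it monomeric. Then build two dimerizing counterparts, one with alanine at 206 and one with tyrosine at 149, leaving the linker and tagged end alone. Check that the free tags are diffuse and that the full-length protein localizes with the monomeric tag. With intact fusions at similar levels, count the fraction of fluorescent cells with dots, about a hundred cells from each of three cultures.

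Does the monomer localize? Then no added dimerizer is needed. If only the two pairing versions do, say "sufficient when dimerized." If only mCherry does, you have an unexplained dependence on the tag.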